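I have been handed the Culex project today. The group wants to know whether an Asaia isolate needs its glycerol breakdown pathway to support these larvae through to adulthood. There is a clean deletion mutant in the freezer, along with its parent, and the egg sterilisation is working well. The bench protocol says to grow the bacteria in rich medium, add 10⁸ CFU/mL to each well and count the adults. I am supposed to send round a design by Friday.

What would equal emergence tell me? It would show only that the mutant works at that dose. So many broth-fed cells could feed the larvae directly, however many wells I score. I need the bacteria to grow on the larval food, so I will run both strains at about 10³ CFU/mL alongside 10⁸. I only know of masking for E. coli fatty acid degradation in Aedes, so this is a real test.

First I must check that the parent works at the low dose, and otherwise titrate up to the lowest reliable one. I will wash the cells, plate the inocula, equalise food and keep uninoculated wells. With one sterile first instar per well and five independent replicates, I will record adults, stalls and deaths daily for 14 days.

I also need viable counts from the water over time and from fourth instars, or I could mistake poor colonisation for a metabolic contribution.

I will fit adult ~ strain * dose + (1 | replicate) as a binomial model, with corrected comparisons within doses. A low-dose deficit with normal counts calls for complementation. I will write "dispensable" only if the low-dose interval excludes a meaningful loss.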